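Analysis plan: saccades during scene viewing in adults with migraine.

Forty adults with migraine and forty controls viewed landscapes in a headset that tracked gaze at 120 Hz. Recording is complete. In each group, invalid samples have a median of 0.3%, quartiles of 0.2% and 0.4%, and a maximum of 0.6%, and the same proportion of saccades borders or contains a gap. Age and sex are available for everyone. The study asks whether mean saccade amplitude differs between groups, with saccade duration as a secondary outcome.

**Choice of model.** Missing samples can distort a comparison when one group has more of them. Gaps shorten or fragment recorded saccades, so poorer tracking can resemble altered eye behavior even when every recording is acceptable. Such an imbalance would require a fit with percent invalid samples as a continuous covariate, even if it resulted from the condition.

Here, loss has the same center, spread and maximum in both groups, and it touches saccades equally often. Neither group has an excess that could pass for a migraine effect. We will therefore use the standard comparison with demographic covariates.

**Procedure.**

1. We will detect saccades with one algorithm and one set of thresholds, fixed while group labels are hidden, so that processing is the same for everyone.
2. We will calculate each participant's mean amplitude in degrees and mean duration in milliseconds over the viewing periods.
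3. We will plot both outcomes by group and inspect the traces behind extreme values. An unusual mean alone will not justify exclusion.
4. We will fit `outcome ~ group + age + sex` separately for amplitude and duration. Each person contributes one row, so ordinary linear regression is sufficient.
5. We will examine residual plots for curvature and unequal spread, using heteroscedasticity-robust standard errors if the spread differs.
6. We will present each group coefficient with its 95% confidence interval and p-value, identifying amplitude as the primary outcome.
7. We will list the tracking summaries in the participant table so that readers can see the balance.

**Interpretation.** A clear group effect will be described as an association between migraine and saccade behavior during scene viewing. If an interval includes zero, we will state which effect sizes remain compatible with the data.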